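A wheat geneticist would naturally assume that a line missing a chromosome's end has lost all the DNA from that end. But an invisibly small fragment can remain, so markers on it are wrongly placed nearer the centromere. Fresh DNA preparations only repeat the mistake.

The general difficulty is that replication cannot expose an error that lives in the reference stock.

**Exercise**

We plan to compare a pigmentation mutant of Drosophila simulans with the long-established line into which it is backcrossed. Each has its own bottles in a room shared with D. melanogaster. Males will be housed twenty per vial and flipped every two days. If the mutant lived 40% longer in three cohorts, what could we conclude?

**Solution**

All three cohorts draw on one unverified reference, so its hidden properties would appear three times as effects of the mutation. The control corresponds to the wheat line, the cohorts to the DNA preparations, and a persistent infection to the fragment.

In D. melanogaster, symptomless Nora virus is common and probably shortens life enough to make an uninfected mutant look 30–60% longer-lived. For simulans, this is a suspicion to check. So far, we could conclude only that the stocks differ.

Screen both by RT-qPCR, using flies at least three weeks old, a positive control and a host reference gene. After checking that the embryos tolerate it, treat both lines with 3% bleach for three minutes and rinse twice. Recolonize from fresh food, never from untested flies' feces. A virus, unlike a chromosome fragment, can return from neighboring bottles, so handle clean lines separately and retest descendants and aged cohorts. Then repeat the comparison. A persistent gap calls for genetic rescue, while a control that catches up implicates a removable agent, without proving that it was Nora.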